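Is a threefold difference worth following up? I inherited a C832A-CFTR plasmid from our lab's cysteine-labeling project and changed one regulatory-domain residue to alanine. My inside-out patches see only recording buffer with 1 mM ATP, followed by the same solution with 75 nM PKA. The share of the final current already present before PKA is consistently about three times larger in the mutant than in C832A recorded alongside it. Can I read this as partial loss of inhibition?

You can, provided the difference holds up statistically.

A threefold effect in C832A deserves suspicion when it follows cytoplasmic MTSET. That reagent boosts the background itself about two- to threefold regardless of PKA, and the boost can survive washing, whereas responsive regulatory sites climb some ten- to twentyfold before PKA. MTSES is also troublesome, causing deep, irreversible inhibition at 50 µM. Not every lab finds the same thing, so test plain C832A if you ever take up labeling.

Your patches encounter only buffer, ATP and kinase. There is no reagent effect to account for, and both constructs share the C832A substitution.

Go ahead with the standard comparison. Subtract leak, then divide the steady current in ATP alone by the plateau after PKA for each patch. This cancels differences in channel number. Compare those fractions between constructs, treating each patch as one observation, and report the difference with a confidence interval. A reliably larger fraction supports the idea that the native side chain helps keep the unphosphorylated channel closed.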